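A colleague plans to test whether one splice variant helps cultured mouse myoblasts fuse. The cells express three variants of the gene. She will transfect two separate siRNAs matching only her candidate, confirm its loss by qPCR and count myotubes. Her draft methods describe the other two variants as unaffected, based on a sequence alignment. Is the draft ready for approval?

An alignment cannot establish that those variants are unaffected. In cultured mammary epithelial cells, siRNAs against one isoform can drive unmatched siblings higher or lower, generally less than the target changes. Whether this happens for her gene in myoblasts is an open question that a few primer pairs can settle.

She should measure all three variants and a shared region for each siRNA, at the fusion assay's dose and time, against non-targeting and mock controls. If the other two mRNAs stay within control variation, she can say so. Otherwise, she should report their shifts as possible contributors to any fusion defect.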